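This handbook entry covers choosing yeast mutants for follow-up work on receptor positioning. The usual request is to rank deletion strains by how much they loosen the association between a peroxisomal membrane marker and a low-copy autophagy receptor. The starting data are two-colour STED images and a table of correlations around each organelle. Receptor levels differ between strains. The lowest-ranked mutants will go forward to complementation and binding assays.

1. Hold the ranking until you have inspected the receptor channel. A scarce protein gives chance dots in STED, which depress r. Mutants that merely contain less receptor can therefore look like positioning mutants.
2. If it is sparse, rebuild the strains with Halo on the marker and GFP on the receptor. Halo generally labels more densely than SNAP, and the marker must define the contour.
3. Record GFP confocally, then the marker by STED with silicon rhodamine, and check registration. Confocal detection pools more molecules and photons per spot.
4. Pilot the dimmest strain, because this choice rests on observed signal quality rather than a measured bias.
5. Match growth time and organelle size, since unresolved neighbouring membranes can inflate r.
6. Correlate both intensities along each STED contour, using circularly shifted profiles as the chance baseline.
7. Rank strains with receptor intensity shown alongside, and advance those whose r is low at comparable brightness. Mark very dim organelles, and those below about 250 nm, as undetermined, because their low values do not establish independence.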